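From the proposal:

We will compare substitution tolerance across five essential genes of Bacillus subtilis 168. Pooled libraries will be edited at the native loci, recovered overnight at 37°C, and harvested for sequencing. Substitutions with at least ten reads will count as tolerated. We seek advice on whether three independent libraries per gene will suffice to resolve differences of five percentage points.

Reviewer's comment: The replicate number depends on a prior issue, which is that a sign of presence is being asked to certify performance. Such signs err optimistically, because they can remain when activity is inadequate. In liver research, some mutant mice stain positive for the enzyme that makes carbon tetrachloride harmful, but escape detectable injury, perhaps because too little is activated.

Your ten reads could similarly certify a protein that cannot sustain growth. In E. coli, damaged variants of essential genes survive recovery, probably owing to surplus enzyme capacity, and are lost at rates that vary by gene. I suspect the same in Bacillus. If so, replicates would agree on unevenly inflated values, and a five-point gap could reflect timing alone.

Please budget for a time course first. Expand each library overnight, then passage three cultures in exponential growth, transferring about 1,000 edited cells per variant. Sequence at 0, 5, 10 and 15 generations, and plot dropout for each gene. The right duration for your organism is unknown, so extend until all five curves level off. Call tolerance at that shared point, and use the variation between independent libraries there to decide whether three are enough.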